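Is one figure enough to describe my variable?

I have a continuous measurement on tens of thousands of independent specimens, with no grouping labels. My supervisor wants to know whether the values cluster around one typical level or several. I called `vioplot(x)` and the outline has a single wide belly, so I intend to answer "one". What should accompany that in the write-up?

Best answer: You need more evidence first. That function's defaults can blur away the valley between equal groups roughly 2.5 within-group standard deviations (SD) apart, even in a sample like yours.

The essential check is `diptest::dip.test(x)`. Provided your values aren't heavily rounded, a low p-value counts against one mode regardless of the outline. Next, draw `DataVisualizations::MDplot(x)` beside a histogram with narrow bins. Ignore tiny ripples, and check features against the quantiles and observed range. Overlay a Gaussian centred on the median with SD equal to IQR/1.349. Shoulders or a flat top hint at a mixture without proving it.

To learn what you could have missed, simulate one group, then two groups 2 to 3 SD apart, at your sample size. Use the same functions and repeat the test about 100 times per setting. The rough threshold above applies to large, equal Gaussian groups and may vary with software version.

If nothing turns up, report "no evidence of multimodality", your functions and the detectable separation. Equal Gaussian groups under 2 SD apart really have one peak, so you still cannot claim one population.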